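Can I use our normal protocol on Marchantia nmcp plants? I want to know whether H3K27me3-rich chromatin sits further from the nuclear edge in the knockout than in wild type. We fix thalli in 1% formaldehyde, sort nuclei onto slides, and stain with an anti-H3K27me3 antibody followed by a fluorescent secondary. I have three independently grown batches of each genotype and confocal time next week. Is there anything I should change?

Your normal protocol is appropriate, including the 1% formaldehyde. Fixation becomes a special concern with this mutant in DNA FISH, where a concentration that suits wild type can abolish the knockout's signal and 0.1% is a sensible start. You are detecting a histone mark with an antibody, so there is no DNA to denature and no probe to hybridize. Protein immunostaining works in these nuclei at 1%, and the FISH advice gives you no reason to lower it.

1. Fix the two genotypes side by side for your usual time and at your usual temperature. Quench, wash, chop and sort with matching gates.
2. Permeabilize and block as normal. Use one primary antibody mix and one secondary mix for both genotypes in each batch, so that dilution differences cannot masquerade as biology.
3. Include a slide of each genotype without primary antibody to establish background, and counterstain everything with DAPI.
4. Collect full z-stacks with identical settings and no saturated pixels. Choose nuclei by their intact DAPI outlines, preferably from coded slides.
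5. Segment each nucleus from DAPI and divide it into concentric shells of equal volume. After subtracting background, divide each shell's share of the H3K27me3 signal by its share of the DAPI signal. A ratio above one means that the mark is enriched there relative to DNA.
6. Record nuclear volume and shape too. Lamina mutants can differ in both, which makes raw distances to the edge hard to interpret alone.
7. Average the outer-shell ratio for each genotype within each batch, and compare genotypes using the batches as your replicates.

A consistently lower outer-shell ratio in the knockout would support a more internal distribution of the mark. Go ahead and keep your confocal booking.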